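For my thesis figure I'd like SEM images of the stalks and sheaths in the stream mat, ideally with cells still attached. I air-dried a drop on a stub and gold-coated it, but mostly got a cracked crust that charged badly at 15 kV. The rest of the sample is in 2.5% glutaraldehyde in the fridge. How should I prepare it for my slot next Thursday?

Put a thin layer of the fixed sample on a filter and critical point dry it. Your crust was probably too much material plus dried salts, and air drying collapses cells.

1. Using a cut pipette tip, load a pinhead of floc in water onto a 0.2 µm polycarbonate filter with minimal suction. Prepare tenfold and hundredfold dilutions too, aiming for barely visible colour. Keep the filters wet throughout.
2. Rinse three times for 10 minutes in HEPES or cacodylate near pH 7, then briefly in water. Avoid phosphate, which reacts with iron.
3. Dehydrate through 30, 50, 70, 90 and three changes of 100% ethanol, for 10 minutes each.
4. Critical point dry. Without a dryer, use 1:1 ethanol and HMDS, then pure HMDS twice, for 10 minutes each, and evaporate overnight in a fume hood.
5. Mount on carbon tabs, run silver paint from filter edge to stub, and coat with 5 to 10 nm of platinum or gold/palladium.
6. Image at 2 to 5 kV with a small probe current and a 5 to 8 mm working distance.

Finish by Tuesday, store the stubs in a desiccator, and keep half the sample back. If charging persists, add a little more coating. Look for cells at stalk tips and sheath ends, and expect most sheaths to be naturally empty.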